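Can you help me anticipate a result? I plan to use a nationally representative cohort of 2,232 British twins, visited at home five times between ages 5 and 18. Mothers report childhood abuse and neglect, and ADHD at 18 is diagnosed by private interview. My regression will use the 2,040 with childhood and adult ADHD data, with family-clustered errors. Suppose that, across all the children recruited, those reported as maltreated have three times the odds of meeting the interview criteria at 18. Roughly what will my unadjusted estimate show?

Let's start with who is missing. We have 2,040 of 2,232 children, so we keep about 91% and lose 192. Those 192 could well include more children with ADHD, behavioural problems, lower IQ or poorer families, and we should ask how far that could move the estimate.

If we draw the two-by-two table of maltreatment against ADHD at 18, each cell gets multiplied by its own retention rate. Losing more maltreated children does not by itself change the odds ratio, and neither does losing more children with ADHD. Bias appears when ADHD changes the chance of staying by a different proportion in maltreated and other children.

Suppose, as a rough illustration, that we keep only 80% of maltreated children with ADHD and 92% of everyone else. Our odds ratio becomes 3 × 80/92, or about 2.6. To drag it down to 2, we would need to lose nearly 40% of that one cell while the others stayed near 92%. That is possible arithmetically, but unlikely in a home-visited cohort with such high retention. Realistic selective loss should shift us by a few tenths at most.

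We also have twins, whose shared families make their observations correlated. Clustering the errors handles that, usually widening the interval while leaving the logistic coefficient unchanged. And although mothers may under-report maltreatment, our supposed threefold odds already refer to reported maltreatment and interview-diagnosed ADHD, so we have no further dilution to apply.

We should therefore expect an unadjusted odds ratio of about 3, or a logistic coefficient near 1.1. Its confidence interval might run very roughly from 2 to 4.5, depending on how common maltreatment and ADHD are.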